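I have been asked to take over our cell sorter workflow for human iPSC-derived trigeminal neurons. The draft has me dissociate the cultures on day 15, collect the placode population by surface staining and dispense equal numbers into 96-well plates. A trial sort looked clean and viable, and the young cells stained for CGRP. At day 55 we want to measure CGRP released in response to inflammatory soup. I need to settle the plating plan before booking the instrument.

The sort gate sends the surrounding flat cells to waste. Those cells appear to keep placode neurons peptidergic, so I risk the same outcome as with hand-picking: clean neurons that have stopped making CGRP. Our early staining cannot reassure me, because it occurs with either fate.

My main plates will therefore bypass the sorter. I will lift everything with Accutase, dissociate gently and seed on Matrigel at 200,000 cells/cm², counting all cell types. For 0.32 cm² wells, that comes to 64,000 cells. The medium needs N2, B27 without vitamin A, BDNF at 20 ng/mL, ascorbic acid at 0.2 mM and forskolin at 2 µM. Since the small-well number is an extrapolation, I will try densities on either side and compare crowding and evoked release.

Support for this approach is still thin, and I do not know exactly what our gate removes, so I will keep a few sorted wells alongside. At day 55 I will co-stain both sets for CGRP and a neuronal marker and compare soup-to-vehicle ratios at equal forskolin. I will only adopt sorting if both readouts hold up.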